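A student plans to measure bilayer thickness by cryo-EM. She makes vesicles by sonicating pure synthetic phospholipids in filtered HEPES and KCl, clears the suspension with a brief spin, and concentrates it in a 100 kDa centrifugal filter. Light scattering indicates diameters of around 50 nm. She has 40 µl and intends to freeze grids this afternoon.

**1. When do vesicles need a sizing column before freezing?**

Vesicles captured from cells and released by protease can image poorly despite washing, probably because residual proteins and fragments raise the background. Collecting the column's void peak leaves such material behind.

**2. Does that concern apply here?**

No. Hers contain only pure lipid and buffer, so there is no cellular debris or protease to remove.

**3. What should she do next?**

She should freeze as planned, applying the suspension to glow-discharged grids, screening blot times and plunging into liquid ethane.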